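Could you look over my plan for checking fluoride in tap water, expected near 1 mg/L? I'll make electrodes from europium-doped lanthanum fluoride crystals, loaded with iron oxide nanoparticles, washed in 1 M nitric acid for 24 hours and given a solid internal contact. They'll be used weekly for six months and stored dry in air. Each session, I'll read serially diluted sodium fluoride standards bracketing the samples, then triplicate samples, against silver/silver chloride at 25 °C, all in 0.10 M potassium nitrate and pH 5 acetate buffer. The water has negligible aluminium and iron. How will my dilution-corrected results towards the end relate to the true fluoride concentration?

Your late results should still match the true fluoride concentration, within ordinary electrode error of roughly a few percent.

Could six months of reuse and dry storage change that? The surface or solid contact might age, shifting the potential or lowering the slope from about 59 mV per decade. But you recalibrate every session with bracketing standards, so the samples are read against the electrode's response on that day, and those changes cancel. Ageing would have to make it unstable within a session or nearly unresponsive at your concentration. Lanthanum fluoride is a robust, very insoluble crystal that is routinely stored dry, and 1 mg/L is about 50 µM, well above its usual limit of roughly 1 µM, even after modest dilution.

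The chemistry is matched too. The nitrate gives standards and samples nearly the same ionic strength, pH 5 keeps almost all the fluoride ionised while avoiding hydroxide interference, and there is negligible aluminium or iron to bind it. Your month-six values will be directly comparable with your first week's.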